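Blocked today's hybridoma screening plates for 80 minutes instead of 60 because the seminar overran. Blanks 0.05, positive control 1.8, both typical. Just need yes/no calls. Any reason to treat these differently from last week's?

No, treat them just like last week's. Blocking is essentially complete by an hour, so another 20 minutes makes no practical difference, and your typical blanks and positive control show that the assay behaved normally. Use your usual cutoff rule and retest borderline wells as you normally would.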